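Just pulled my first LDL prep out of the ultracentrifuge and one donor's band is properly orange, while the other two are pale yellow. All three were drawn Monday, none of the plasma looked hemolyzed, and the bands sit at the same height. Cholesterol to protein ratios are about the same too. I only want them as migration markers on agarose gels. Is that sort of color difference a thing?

Yes, that's normal. LDL gets its color from carotenoids, mainly beta-carotene and lycopene, and their levels vary severalfold between people. Your orange donor probably eats more carrots or tomatoes, or takes a supplement. Carotenoids won't change migration on agarose, so all three preps are fine as markers.

Dialyze or desalt into PBS or saline with about 0.3 mM EDTA before loading, since leftover density salt distorts the bands. Keep the preps dark at 4 °C and use them within two to three weeks, because oxidation makes LDL run faster toward the anode. Don't freeze them, as that aggregates the particles.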